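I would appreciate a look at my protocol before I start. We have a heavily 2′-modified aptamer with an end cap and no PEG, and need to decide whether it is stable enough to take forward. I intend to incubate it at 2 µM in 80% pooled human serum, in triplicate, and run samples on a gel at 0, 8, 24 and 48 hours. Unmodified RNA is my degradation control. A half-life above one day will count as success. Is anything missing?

All your replicates draw on a single pool, so they will measure that pool's effect very precisely. In a different human serum, the half-life could change more than tenfold. Your one-day threshold could accept or reject the same molecule, even one already used in patients. The RNA control won't warn you, since mild and aggressive sera both destroy it quickly.

First, obtain three or more independent human sera without heat inactivation, and do not mix them. Include serum from your intended animal species, but read it separately from the human results.

Second, buy a clinically validated comparator of similar chemistry. Pegaptanib's oligonucleotide would suit, without PEG and capped like yours if possible.

Third, test the comparator in each serum to rank their activity, and freeze aliquots of the most aggressive for later candidates.

Fourth, incubate both aptamers side by side in every serum at 37 °C, each at 2 µM in 80% serum. Make the zero sample by quenching serum before adding aptamer. Collect at 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours, adjusting until several points surround each half-life. By your planned eight-hour sample, both could be gone.

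Fifth, measure the full-length fraction by denaturing PAGE and fit exp(−kt). The half-life is 0.693/k. Give a lower bound when over half survives to the end.

Sixth, report your half-life divided by the comparator's for each serum. Two flat curves mean you need more active serum.

Finally, advance if yours equals or beats the comparator in aggressive serum and persists long enough for its purpose in ordinary sera. Redesign if it repeatedly falls short. Confirm that surviving material binds, and repeat close results, because this schedule and rule have not been validated. Pegaptanib is given into the eye, so systemic use will still require circulation measurements in animals.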